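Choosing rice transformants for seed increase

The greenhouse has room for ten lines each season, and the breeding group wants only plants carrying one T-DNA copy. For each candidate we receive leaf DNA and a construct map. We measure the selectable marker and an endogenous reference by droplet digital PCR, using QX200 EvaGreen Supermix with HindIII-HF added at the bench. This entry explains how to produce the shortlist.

1. Check that HindIII spares both amplicons and cuts between adjacent inserts. Joined copies occupy one droplet, so a plant with a tandem insertion could pass as single-copy.
2. Test cutting before scoring any plants. Even a vendor-recommended enzyme can be nearly inactive during bench setup, and HindIII-HF may need 37 °C in this supermix. Support for this is narrow, which makes our own gel the deciding evidence.
3. Make two 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of DNA, enough to be visible. Leave one at room temperature and one at 37 °C for 15 minutes.
4. Run both on agarose beside untreated DNA and DNA cut in the enzyme's supplied buffer. These show what failure and success look like.
5. Use the condition that reproduces the digested smear, always before droplet generation. If neither does, change enzyme or digest separately and dilute in.
6. Inspect the blanks, since warming must not add positives.
7. Confirm shortlisted plants with predigested DNA, because a smear cannot prove that every repeat came apart.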